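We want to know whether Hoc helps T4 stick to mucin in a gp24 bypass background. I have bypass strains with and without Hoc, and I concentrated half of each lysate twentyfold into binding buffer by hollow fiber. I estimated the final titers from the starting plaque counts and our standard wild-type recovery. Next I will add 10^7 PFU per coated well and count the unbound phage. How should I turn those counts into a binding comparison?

Measure your inputs first, because the comparison depends on them. T4 missing both gp24 and Hoc can lose infectivity during hollow-fiber processing, despite Hoc's minor role in other stability tests. Your estimate could overstate that strain's dose, making inactivated phage appear bound.

Titer both concentrates in replicate. Divide final titer × final volume by starting titer × starting volume to obtain recovery. At twentyfold concentration, an unchanged titer means only 5% remains. The evidence is too thin to predict your loss.

Simply adding more of a damaged stock also adds debris that might affect binding. I would prepare both strains from the remaining lysates by size exclusion, using gravity Sepharose 4B in binding buffer and collecting the void-volume peaks. Keep them cool and near neutral pH, and titer on the assay day. Resume filtration only after repeated pilots with wild-type and unpumped controls show adequate total PFU.

Then incubate equal measured doses in coated and mucin-free wells. Estimate the bound fraction as 1 − (free PFU with mucin/free PFU without mucin), and compare independent preparations.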